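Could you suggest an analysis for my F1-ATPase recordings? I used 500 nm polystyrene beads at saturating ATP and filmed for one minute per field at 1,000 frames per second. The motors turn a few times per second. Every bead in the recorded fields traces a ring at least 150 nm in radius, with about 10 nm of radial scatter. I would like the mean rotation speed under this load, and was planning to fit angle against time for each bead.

Tracks like these arise when an off-axis bead sweeps a circle and positional noise blurs it. When the blur rivals the radius, real rotors look like blobs. Keeping only circles can then favor slow motors, and angle tracking loses turns at false center crossings, so both selection and speed must come from directional power spectra.

In your fields, however, every bead has a radius at least fifteen times its scatter. No bead is being excluded for its appearance, and noise will not carry points across the center. Your planned analysis is appropriate.

Remove any bead pairs or tracks that jump to a neighbor, correct drift if needed, and fit each orbit's center (xc, yc). Calculate θ = atan2(y − yc, x − xc) and unwrap it, which is unambiguous with hundreds of frames per turn. Fit θ against time during sustained rotation and divide the slope by 2π to get revolutions per second. Treat long pauses consistently and state your rule. Report the mean across beads with its standard error, along with the bead size, since the speed applies to that load.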